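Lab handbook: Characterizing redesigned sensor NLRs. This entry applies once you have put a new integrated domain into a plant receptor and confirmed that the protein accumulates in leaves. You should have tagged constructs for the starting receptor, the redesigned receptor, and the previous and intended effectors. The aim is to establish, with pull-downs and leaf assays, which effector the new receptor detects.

1. Clone a domainless receptor before any co-IP by joining the domain's flanks. The previous effector may precipitate through the remaining protein, making a successful redesign look unsuccessful.

2. Run all three receptors against both effectors together. Any band with the domainless receptor reveals association outside the domain.

3. Test the purified replacement domain by calorimetry or gel filtration, because co-IP cannot establish direct binding.

4. Assign specificity from cell death with the helper NLR, using controls that lack effector or helper. An effector can precipitate without provoking any response.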